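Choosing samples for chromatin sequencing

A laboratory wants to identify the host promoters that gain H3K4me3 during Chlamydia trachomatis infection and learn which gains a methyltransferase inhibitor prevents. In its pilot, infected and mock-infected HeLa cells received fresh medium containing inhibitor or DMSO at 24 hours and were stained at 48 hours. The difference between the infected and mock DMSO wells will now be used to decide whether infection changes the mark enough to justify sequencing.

Before deciding, repeat the pilot with untouched infected wells alongside refed ones. Replacing medium at 24 hours itself partly suppresses hypermethylation at 48 hours. The DMSO comparison remains fair, but it understates the infection's effect, so a worthwhile project could be dropped. The gap between untouched and refed wells measures this loss. Preferably, mix inhibitor or solvent into about 100 µL of each well's own medium and return it. Because this approach has not been compared directly with replacement, confirm that vehicle wells resemble untouched wells before preparing chromatin.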